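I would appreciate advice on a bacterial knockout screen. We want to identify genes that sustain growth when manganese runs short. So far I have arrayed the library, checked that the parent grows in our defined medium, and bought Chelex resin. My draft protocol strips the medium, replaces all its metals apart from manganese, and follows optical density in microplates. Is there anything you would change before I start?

The most important change is to leave out iron and zinc as well. As little as 1 µM iron can restore a mutant that handles manganese scarcity badly, so your draft could discard real hits.

1. Add only 1 mM MgCl₂ and 100 µM CaCl₂ to the stripped medium. Preculture overnight in this base.
2. Dilute 1:100 into five conditions: base, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three.
3. Pilot with the parent and, ideally, a known sensitive mutant. If the parent barely grows, add the smallest workable supplement and confirm that the mutant's defect persists.
4. Calculate R = mutant OD / parent OD, using blank-corrected readings before the plateau. Select strains with R below one in base and nearer one with manganese, even when iron also rescues them.
5. Establish specificity separately, since the base lacks several metals. Ask whether losing the manganese importers worsens the defect, comparing against the importer-deficient parent.

Evidence for iron masking comes from one gene in one species. Your iron wells will show whether it applies to your organism.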